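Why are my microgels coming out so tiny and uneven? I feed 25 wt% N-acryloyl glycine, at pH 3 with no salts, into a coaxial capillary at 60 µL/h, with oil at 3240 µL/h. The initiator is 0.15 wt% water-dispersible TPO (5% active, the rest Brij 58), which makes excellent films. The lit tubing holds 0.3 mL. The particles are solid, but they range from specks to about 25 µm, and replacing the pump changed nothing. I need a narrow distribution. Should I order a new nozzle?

Try much less initiator powder first. It is 95% surfactant, which lowers interfacial tension and is probably making your stream jet. Good films say nothing about how drops break off.

1. Go down to 0.001 wt% powder. Mix 10 mg into 10 g of water, then include 10 mg of that dispersion in each gram of feed. If you have a photorheometer, use tenfold dilutions to find the lowest dependable loading.
2. Leave the monomer concentration and pH alone, since they keep gelation fast.
3. Increase the lit volume to 1.1 mL. At 3.3 mL/h, this extends exposure from about five minutes to 20. Make sure that is at least ten times the new film gel time.
4. Establish steady dripping, then measure roughly 100 particles in oil. Look for a coefficient of variation under 10%, and confirm conversion by FTIR.
5. If you see haze or fragments, add tubing before adding powder.

The loading at which jetting begins is not well established, so recheck sizes if a weak lamp forces you higher.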